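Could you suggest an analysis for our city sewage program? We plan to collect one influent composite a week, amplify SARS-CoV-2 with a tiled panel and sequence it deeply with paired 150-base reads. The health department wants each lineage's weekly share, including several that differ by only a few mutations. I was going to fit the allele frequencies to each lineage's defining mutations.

Sewage reads are pooled fragments of genomes from many infections. Fitting them to one root barcode per lineage, as Freyja does, shifts abundance between close relatives even with deep sequencing. The likeliest reason is that circulating genomes have moved away from their root and carry some of a neighbor's mutations. False minor lineages also appear, for which that mismatch and overfitting are both candidate explanations.

WEPP fits individual genomes, or haplotypes, and has roughly a fifth of the abundance error on known short-read mixtures.

First obtain a complete, lineage-labeled mutation-annotated tree that extends through your sampling dates. Neither tool can report a lineage the tree lacks. Give WEPP this tree and your reads. It places the reads by parsimony, selects candidate haplotypes and fits their proportions to the allele frequencies. With default settings, it merges those below 0.5% into their nearest candidates, refits, adds neighbors of the survivors and repeats for up to ten rounds.

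Sum the final proportions by lineage, and send the health department those totals.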